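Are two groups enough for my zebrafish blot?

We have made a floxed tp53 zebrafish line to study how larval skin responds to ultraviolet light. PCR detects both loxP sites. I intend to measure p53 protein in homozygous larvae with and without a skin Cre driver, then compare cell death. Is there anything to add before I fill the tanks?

Add wild-type siblings first. Floxed alleles usually work, but insertions can disable a gene in both groups. On evidence from one colony, mouse Atf4 allele MGI:4360510 is null without Cre because its cassette disrupts the first splice donor.

Sequence your insertion junctions. Then irradiate Cre-negative homozygotes and wild types to induce p53, confirming DNA damage independently. Divide the homozygote signal by the wild-type signal after background and loading corrections. Near one, with normal fish, proceed to test deletion. Intermediate values require wild-type controls throughout, and values near zero require another allele.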